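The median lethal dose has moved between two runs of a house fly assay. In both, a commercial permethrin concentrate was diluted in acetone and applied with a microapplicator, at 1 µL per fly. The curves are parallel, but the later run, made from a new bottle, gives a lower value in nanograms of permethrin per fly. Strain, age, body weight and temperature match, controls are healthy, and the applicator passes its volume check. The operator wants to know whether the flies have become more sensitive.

**Possible cause:** The bottles may differ in strength despite identical labels. Actual content can lie a quarter or more to either side of the printed figure, multiplying every dose by one factor. A stronger bottle then mimics more sensitive flies, and checking droplet volume cannot detect it.

**Remedy:**

1. Measure permethrin in three well-mixed portions from each bottle, using validated chromatography and a certified standard. Confirm recovery and replicate agreement. Information on label accuracy is sparse, so only your own bottles can settle the question.
2. Prepare future dilutions from the measured content, and analyse each as you fill the syringe. A mismatch suggests evaporation, degradation, or a preparation or assay error.
3. Verify the dispensed volume before, during and after dosing.
4. Refit using dose (ng/fly) = measured concentration (ng/µL) × measured volume (µL). If the gap closes, there is no need to invoke a change in the flies.

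**If analysis is unavailable:** Request certificates of analysis for both lots, mark the doses as nominal and leave the sensitivity question open.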